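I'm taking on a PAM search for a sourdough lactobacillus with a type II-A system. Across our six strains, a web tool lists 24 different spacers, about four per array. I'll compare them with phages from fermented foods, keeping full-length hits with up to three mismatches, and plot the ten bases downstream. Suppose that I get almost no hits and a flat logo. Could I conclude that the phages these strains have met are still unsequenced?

That would be an argument from absence, using search terms whose extent was guessed from a small sample. A consistent slip in such a guess damages all the terms together, so two dozen failures might amount to one mistake.

In type I-B arrays with few spacers, finders can call the repeat too short, probably because the end copies have drifted. For type II-A I have only a suspicion, but my arrays are similarly small and the software faces the same task. Leftover repeat would add about three mismatches for every four bases, rejecting phages already in the collection. Since this system's PAM lies downstream, it is a surplus at the 3′ end that would swallow it. I might blame the database for both symptoms of a faulty input.

I can conclude nothing until I've excluded a piece of repeat riding on every spacer. Before searching, I'll orient the arrays against a characterized II-A repeat and compare the 24 spacers, anchored first at one end and then at the other. Misassigned repeat should appear as several consecutive, nearly identical terminal columns. I'll rejoin any such block to the repeat, check it against the relative, and take flanks from the new ends. If the spacers vary right to their tips and the repeat is full length, I'll use them unchanged.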